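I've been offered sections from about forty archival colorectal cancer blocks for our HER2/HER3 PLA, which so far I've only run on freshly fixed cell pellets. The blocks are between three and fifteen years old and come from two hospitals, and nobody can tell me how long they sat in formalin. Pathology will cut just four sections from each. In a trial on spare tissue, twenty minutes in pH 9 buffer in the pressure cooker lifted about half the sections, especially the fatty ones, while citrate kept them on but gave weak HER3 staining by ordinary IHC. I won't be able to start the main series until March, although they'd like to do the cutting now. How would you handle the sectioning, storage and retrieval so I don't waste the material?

Ask pathology to wait until late February, because antigens fade much faster in sections than in blocks. If they can't, store the slides dry and unbaked, sealed with desiccant at −20°C, and warm them before opening.

Request 4 µm sections on high-adhesion slides such as TOMO, and bake for an hour at 60°C just before dewaxing. Keep pH 9, but use a 95°C water bath for 20 to 40 minutes and cool slowly. If fatty sections still lift, try 70°C overnight.

Optimise the PLA itself now on spare old and recent tissue from both hospitals, including single-primary controls. Then use one section per case for PLA, one each for HER2 and HER3 IHC, and keep one spare. Mix ages and hospitals across runs, and treat negatives as uninterpretable if normal mucosa also lacks HER3.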